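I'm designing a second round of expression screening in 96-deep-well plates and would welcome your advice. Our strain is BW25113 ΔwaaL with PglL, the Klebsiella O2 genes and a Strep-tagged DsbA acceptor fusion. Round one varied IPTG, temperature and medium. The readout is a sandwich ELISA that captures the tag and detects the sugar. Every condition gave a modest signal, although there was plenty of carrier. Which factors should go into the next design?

Make host genotype the next factor, provided conversion proves low. All your wells shared the residual K-12 O-antigen cluster, which can hold back glycosylation despite producing no O-antigen. Your screen could not reveal that.

The ELISA does not show what share of carrier is modified, so blot a few wells against the tag. Without saturating, calculate ladder/(ladder + unmodified band) after background subtraction. Validate the ladder using anti-O2 serum and cells without PglL, and confirm synthesis by staining a ligase-positive host.

High conversion is possible in a waaL-only strain and would mean leaving yours alone. Otherwise, knock out wbbH through wbbL with lambda Red and remove the marker, sparing wecA and precursor genes. With your enzyme and glycan, conversion may rise severalfold, though evidence covers few carriers.

Test both strains with the same plasmids, using 1 mM IPTG at OD600 0.6-0.8 and then 10-12 hours at 30 °C. Confirm any improvement as purified conjugate sugar per litre. If conversion stays poor, screen glycan supply and PglL-to-carrier balance next.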